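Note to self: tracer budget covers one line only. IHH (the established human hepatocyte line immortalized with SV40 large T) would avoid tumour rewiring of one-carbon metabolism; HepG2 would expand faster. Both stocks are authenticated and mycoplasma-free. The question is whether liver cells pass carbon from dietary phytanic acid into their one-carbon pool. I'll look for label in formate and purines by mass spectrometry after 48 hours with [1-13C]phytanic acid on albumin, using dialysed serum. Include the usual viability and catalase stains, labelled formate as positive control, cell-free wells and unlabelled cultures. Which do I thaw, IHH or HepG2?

Carbon 1 of phytanic acid leaves through peroxisomal alpha-oxidation as formyl-CoA, which yields formate, so the label is in the right position. If it turns up in formate and purines, the main alternatives are tracer impurity, spontaneous breakdown and natural isotope abundance. The cell-free wells and unlabelled cultures cover those. Tumour rewiring could change the enrichment, but would hardly invent the route. Nor does IHH clearly escape rewiring, since large T disables p53 and Rb, both of which influence nucleotide metabolism.

A blank would be harder to read. It could mean that liver cells do not use this carbon, or that the chosen line cannot release it. Labelled formate enters downstream of alpha-oxidation, so that control would work in either case. Viability staining addresses phytanic acid toxicity, and punctate catalase would appear to vouch for the peroxisomes. However, catalase is imported through PEX5, whereas phytanoyl-CoA hydroxylase carries a type 2 targeting signal and needs PEX7. A cell can have normal catalase staining and almost no alpha-oxidation.

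That distinction matters here because IHH has a defect in PEX7-dependent import, which leaves the hydroxylase outside the compartment where it works. Authentication and mycoplasma testing would not flag a property of the line itself. You could spend the whole tracer budget, pass every listed control and obtain a negative that says nothing about normal hepatocytes.

HepG2 retains this import route and can alpha-oxidize phytanic acid. Its serine-derived formate may dilute the label, so the enrichment will not measure the contribution in normal liver, but your question is whether the transfer happens at all. Thaw HepG2 and run the experiment with the controls you have listed.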